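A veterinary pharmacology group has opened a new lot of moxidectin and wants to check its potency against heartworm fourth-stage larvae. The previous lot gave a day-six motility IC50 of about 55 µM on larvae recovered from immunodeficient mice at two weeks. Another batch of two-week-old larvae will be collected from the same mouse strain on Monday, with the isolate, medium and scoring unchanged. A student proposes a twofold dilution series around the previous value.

**Question 1. When is an earlier IC50 a poor guide to dosing heartworm larvae, and is this such a case?**

It is a poor guide when it comes from cultured larvae and is applied to larvae reared in a host. Cultured larvae keep moving but are stunted, and their frailty probably explains why they can be paralysed by a hundredth as much moxidectin, or less. That change of source calls for a series reaching two to three logs above the cultured value. Here, however, the 55 µM reference already came from mouse-reared larvae of the same age. The student is right to dose around it.

**Question 2. How should the plate be prepared?**

Use vehicle plus 12.5, 25, 50, 100 and 200 µM. Moxidectin dissolves poorly, so first inspect the highest concentrations in complete medium, and retain 200 µM only if it stays dissolved. Match the vehicle control to the highest solvent level, and record all concentrations as nominal. Distribute the larvae evenly among treatments and, if any of the old lot remains, run it in parallel. On day six, count the immotile larvae at each concentration and convert the counts to percentages.

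**Question 3. How should the counts be analysed and read?**

Fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is the concentration. Check that there are observations on both sides of 50%. If none reaches 50%, report the IC50 as greater than the highest usable concentration, and if there is no upper plateau, label it approximate. Then compare it directly with the earlier value, without any adjustment for rearing. An estimate in the tens of micromolar would be consistent with the old lot, although a few larvae per concentration cannot resolve small differences in potency.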